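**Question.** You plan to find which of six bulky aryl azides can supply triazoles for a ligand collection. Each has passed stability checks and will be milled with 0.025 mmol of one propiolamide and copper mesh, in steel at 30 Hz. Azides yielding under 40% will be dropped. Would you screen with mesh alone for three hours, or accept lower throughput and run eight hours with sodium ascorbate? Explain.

**Model answer.** The screen makes a permanent judgement about unfamiliar candidates from one timed observation. If that observation comes early, it selects for speed, although the question is about eventual capacity. An example from biology is the inhibitor MG132, which promptly arrests some dividing human cells but seems ineffective in fly cells on the same schedule. It does work there, half an hour to an hour later, probably because it enters slowly.

The crowded azides are the potential late responders here, and the 40% threshold converts their delay into rejection. The quick screen would therefore tend to exclude ligands that could be made.

The longer screen is preferable, and its additive matters for a separate, empirical reason. Although metallic copper must be oxidized to become active, ascorbate improves the reaction, by an unconfirmed mechanism. A bulky pair giving roughly a tenth on mesh alone can give a third with ascorbate, still failing at three hours, yet pass comfortably by eight. Use 1.5 equivalents of azide, one of ascorbate, mesh at eight times the alkyne's mass and about 0.23 µL of dichloromethane per milligram of solids. Since few azides have been examined, check at three, six and eight hours, and drop none whose conversion is still increasing.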